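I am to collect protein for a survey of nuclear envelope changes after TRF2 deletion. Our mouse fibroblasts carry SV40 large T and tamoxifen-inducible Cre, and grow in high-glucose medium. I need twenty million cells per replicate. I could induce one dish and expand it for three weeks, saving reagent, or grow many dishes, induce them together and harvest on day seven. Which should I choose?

The first route depends on a damage response staying silent although its machinery is all still present. Things that are only damped down often retain enough function to matter. In neural tracing, a supposedly switched-off receptor construct leaks enough to let tracer into the wrong neurons, apparently at levels too low to stain.

My leaky component is p53 under large T. Continuous signalling from exposed chromosome ends probably activates enough to drive transcription. If the deleted cells stall, three weeks of passaging will favour any that kept TRF2, and I will underestimate the changes.

I'll take the second route, because large T fibroblasts can't be handled as p53-null: with TRF2 gone, I should expect p53 targets to rise and proliferation to stop. I'll grow the full number first, confirm TRF2 and RAP1 loss, and check for escapers by colony assay. Before attributing any envelope result to inactive p53, I'll measure Cdkn1a, Mdm2 and Gdf15 against undeleted cells.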